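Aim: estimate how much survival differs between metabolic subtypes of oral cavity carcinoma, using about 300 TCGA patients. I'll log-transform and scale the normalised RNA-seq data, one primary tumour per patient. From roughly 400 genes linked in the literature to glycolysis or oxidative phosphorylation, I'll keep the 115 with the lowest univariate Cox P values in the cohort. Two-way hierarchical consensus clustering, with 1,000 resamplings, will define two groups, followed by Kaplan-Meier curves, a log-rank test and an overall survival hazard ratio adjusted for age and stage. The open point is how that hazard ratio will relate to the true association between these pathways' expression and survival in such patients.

Your hazard ratio responds to anything that sorts early deaths from long survivors, and that includes the survival information you used to choose the genes. The clustering looks unsupervised, but its 115 inputs were selected because they track outcome in these same patients, through both real biology and chance.

Imagine that none of the 400 genes had any relation to survival. You would still keep 115, with about 20 expected to reach P below 0.05. Correlated genes that happened to be high in patients who died early would enter together, as would those that happened to be low. Clustering would tend to split patients along that pattern, and could readily give separated curves and a significant log-rank test. The 1,000 resamplings reuse the selected list, so they cannot expose this, and adjusting for age and stage doesn't remove it.

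The bias is large enough to matter. With roughly 130 deaths and similarly sized groups, the standard error of the log hazard ratio is about 0.18. Selection that shifts the estimate by one or two standard errors would multiply it by roughly 1.2 to 1.4, comparable to a plausible real effect. A dominant biological split that appeared whichever genes you used would suffer less, but you can't assume one.

Expect your hazard ratio to lie further from 1 than the true association, with an overly small P value and a weaker effect in new patients. To estimate the pathway association, cluster on all 400 genes, or filter without using outcome. If you want a prognostic classifier, repeat the scaling, Cox selection and clustering within training folds and assign held-out patients to the resulting centroids, or test a frozen classifier in an independent cohort. Permuting the survival records and rerunning the whole pipeline will show how much separation the procedure creates by itself.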